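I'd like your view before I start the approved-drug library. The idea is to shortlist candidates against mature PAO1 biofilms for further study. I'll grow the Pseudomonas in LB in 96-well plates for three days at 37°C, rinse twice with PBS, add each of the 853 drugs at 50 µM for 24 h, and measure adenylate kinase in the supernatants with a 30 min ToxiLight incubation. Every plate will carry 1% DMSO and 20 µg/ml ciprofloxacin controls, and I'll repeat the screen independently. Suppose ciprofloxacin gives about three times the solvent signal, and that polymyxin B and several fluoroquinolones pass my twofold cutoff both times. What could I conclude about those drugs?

The assay responds to ATP made from added ADP by extracellular adenylate kinase, so it reports enzyme escaping from damaged cells. Inactive drugs should leave only spontaneous release, near the DMSO value.

Nonlethal leakage or optical and enzymatic interference could mimic killing. However, adenylate kinase is a cytoplasmic protein whose escape generally requires serious envelope damage, and luciferase inhibition or quenching would usually hide hits. An artefact would need to double the signal reproducibly across two unrelated antibiotic classes. Killing is much likelier: polymyxin B disrupts membranes, fluoroquinolones cause lethal DNA damage with subsequent lysis, and 50 µM is well above their usual inhibitory concentrations for PAO1.

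Cells shed during treatment could also contribute. Rinsing removes most of the original planktonic population, so the signal should come mainly from biofilm or biofilm-derived cells, although a susceptible fraction could supply it while tolerant cells survive.

These drugs can therefore be shortlisted as reproducible hits that very probably kill some cells in established PAO1 biofilms, and their recovery supports the screen's usefulness. The fold signal does not give the fraction killed or demonstrate eradication. Viable counts from treated, rinsed and disrupted biofilms are the appropriate next step for measuring that.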